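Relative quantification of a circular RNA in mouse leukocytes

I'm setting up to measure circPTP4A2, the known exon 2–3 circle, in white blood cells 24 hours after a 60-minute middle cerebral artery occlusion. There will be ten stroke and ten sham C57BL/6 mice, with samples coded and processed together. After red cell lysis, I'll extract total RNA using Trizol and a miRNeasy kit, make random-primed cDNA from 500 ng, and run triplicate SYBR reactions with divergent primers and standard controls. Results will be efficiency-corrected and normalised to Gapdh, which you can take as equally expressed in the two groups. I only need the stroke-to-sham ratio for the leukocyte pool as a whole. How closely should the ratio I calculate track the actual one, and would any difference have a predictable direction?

Red cell lysis comes first, and besides removing erythrocytes it briefly stresses the leukocytes. To distort the ratio, it would have to change circle abundance or cell recovery substantially and differently between groups. Circular RNAs generally turn over slowly, and these samples are processed together, so a short lysis should have little effect.

Trizol and the column recover circles along with linear RNA, but can also carry over a little genomic DNA. Divergent primers point away from each other on that DNA, so a product would require mispriming or a tandem exon duplication. There is no reason to expect such a duplication here, and a contribution large enough to matter would show in the no-reverse-transcriptase controls. Even a signal five cycles later than the sample represents only about 3% of the total.

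Reverse transcriptase can travel around a small circle repeatedly, making several junction copies from one molecule. This could appreciably inflate an absolute count or a circle-to-linear comparison. Here, however, the same circle is copied with the same enzyme, random primers and RNA input in both groups, so the factor divides out.

The calculated stroke-to-sham ratio should therefore track the actual one closely, with no predictable direction of error. As a rough estimate, technical uncertainty would be 10–20%, with variation between mice determining the final confidence interval. Any change in leukocyte composition after stroke is properly part of the whole-pool ratio being sought.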